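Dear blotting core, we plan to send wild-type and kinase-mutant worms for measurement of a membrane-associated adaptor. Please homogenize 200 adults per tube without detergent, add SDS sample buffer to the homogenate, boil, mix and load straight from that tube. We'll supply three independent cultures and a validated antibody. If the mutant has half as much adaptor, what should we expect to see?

Your request resembles a troublesome kind, in which a target is divided between something kept and something thrown away, unequally between groups. Lipid chemists, for instance, lose ceramides in a discarded hexane wash, and lose more when the methanol beneath it is wetter. With detergent-free worm homogenates, a clearing spin of just 1,000 rpm can remove more of a membrane protein from one genotype and imitate a twofold drop.

That requires a discarded fraction, and your protocol has none. Membrane-bound and free adaptor both meet the SDS and both reach the lane, so moving between them cannot lower the signal.

Expect a mutant band of about half the wild-type intensity, within the detector's linear range. We'll follow your protocol as written, load equal worm equivalents, and report the ratio across the three cultures as a difference in abundance.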